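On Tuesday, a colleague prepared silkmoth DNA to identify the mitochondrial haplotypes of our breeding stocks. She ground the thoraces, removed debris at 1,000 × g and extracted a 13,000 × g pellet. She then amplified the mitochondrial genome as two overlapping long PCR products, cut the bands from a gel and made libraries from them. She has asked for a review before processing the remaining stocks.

The preparation is suitable. Nuclear DNA from moth thorax does linger after a 1,000 × g spin, and it consumes reads when pellet DNA goes directly into a shotgun library. That design calls for a tuned intermediate spin, with mitochondria then harvested from the supernatant.

Her libraries, though, are made from gel-purified amplicons. The primers have already selected the mitochondrial genome, and bulk nuclear DNA contributes almost nothing to those bands. Further fractionation would only lose template. She should process the other stocks the same way, trim the primer sequences and call haplotypes normally.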